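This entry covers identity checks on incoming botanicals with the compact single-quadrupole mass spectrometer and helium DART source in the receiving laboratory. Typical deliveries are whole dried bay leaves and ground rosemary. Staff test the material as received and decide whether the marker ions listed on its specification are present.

1. Fold filter paper twice into a cone and put 10 mg in its tip. Even whole leaves, exposed bare, can scorch and shed into the inlet, contaminating later runs. Paper retains solids but passes vapours.
2. Clamp it shut with the tip on the gas axis, where desorption occurs.
3. Try 350 °C for 30 s. Exceeding 400 °C or one minute risks charring.
4. Run empty cones before and afterwards to reveal background and carryover.
5. Confirm the markers with reference material, because sensitivity often drops and these settings are unproven here.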